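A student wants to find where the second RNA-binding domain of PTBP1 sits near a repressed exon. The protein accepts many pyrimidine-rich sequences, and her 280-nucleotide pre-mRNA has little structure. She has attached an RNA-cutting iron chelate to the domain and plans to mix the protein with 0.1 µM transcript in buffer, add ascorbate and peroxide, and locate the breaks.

**Why might her map be unclear?**

Bare pre-mRNA exposes many weak sites where the conjugate can bind and cut.

**What should she change?**

She should try 9% splicing-competent nuclear extract with 1 mM ATP, 20 mM creatine phosphate and 0.9–1.2 µM conjugate. Extract proteins probably occupy the weak sites, which can matter more than the radicals they scavenge.

**How will she know it helped?**

The gain has not been quantified, so she should titrate conjugate with and without extract, seeking the highest reproducible band ratios over matched, mock-conjugated cysteine-free controls.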